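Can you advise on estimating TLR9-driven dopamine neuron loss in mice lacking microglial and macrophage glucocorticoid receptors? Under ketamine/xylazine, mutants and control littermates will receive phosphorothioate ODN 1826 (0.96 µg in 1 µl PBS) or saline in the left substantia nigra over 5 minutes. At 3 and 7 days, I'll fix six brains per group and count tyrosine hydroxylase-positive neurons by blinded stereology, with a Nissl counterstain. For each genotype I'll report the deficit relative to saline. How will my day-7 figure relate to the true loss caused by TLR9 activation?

What I'm counting is cells with enough tyrosine hydroxylase (TH) to stain, so I first ask whether a living neuron could drop out. Inflammation can lower TH, which could produce some deficit even without death. However, a dim cell still counts in stereology, so it must become essentially unstained to be missed. I'd expect this to matter more at day 3 than day 7, and the Nissl stain provides the check. Death removes large neuronal profiles, whereas TH suppression leaves a matching rise in TH-negative neurons. I'd distinguish these from the small nuclei of accumulating glia.

Next I ask what I'd see if TLR9 contributed nothing. Needle injury, injected volume and anaesthesia are covered by saline within each genotype, including any exaggerated wound response in the mutants. The phosphorothioate backbone is unmatched, and it can bind proteins and irritate tissue. But 0.96 µg is only roughly 150 pmol, diluting as it spreads, and brain generally tolerates considerably larger doses of this chemistry. Substantial killing by the backbone therefore seems unlikely beside the action of a potent TLR9 agonist. A matched non-CpG oligonucleotide in mutants would make that attribution firmer.

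I'd expect your day-7 deficit to be a reasonable estimate of the TLR9-driven loss accrued by then, with any bias probably modestly upward from TH suppression. If Nissl-stained neurons fall by a similar absolute number, you can report it as neuron loss, bearing in mind that it excludes any deaths after day 7.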